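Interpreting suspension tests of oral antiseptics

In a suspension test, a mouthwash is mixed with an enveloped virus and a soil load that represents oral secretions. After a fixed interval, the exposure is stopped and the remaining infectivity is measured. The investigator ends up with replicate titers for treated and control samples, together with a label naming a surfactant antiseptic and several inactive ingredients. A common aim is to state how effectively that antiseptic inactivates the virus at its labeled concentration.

A finished product can greatly understate the potency of its active. Ingredients that are harmless to the virus may still inhibit the antiseptic, and neither replication nor a wide assay range exposes this bias. Benzoate weakens cetylpyridinium chloride (CPC), probably by encouraging micelles that leave less surfactant free to attack the envelope. Survival can be around a hundredfold higher, or more, with such a rinse. Potency must therefore be measured on the active itself.

1. Read the whole ingredient list. For a cationic active, look first for aromatic or hydrophobic anions, including preservatives. Convert amounts with mM = 10,000 × percent (w/v) / molecular weight. Thus 0.1% sodium benzoate, about 7 mM, outnumbers 0.07% CPC, about 2 mM.
2. Set up the decisive comparison: the product, the active alone, the active with each suspect and, ideally, the vehicle alone. Hold concentration, pH, soil load and contact time constant.
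3. End exposure promptly, for instance on a size-exclusion spin column. Establish each formulation's measurable range from virus recovery and residual cytotoxicity.
4. Compute log10(control titer / treated titer) against identically processed controls. An excipient that lowers this value beyond replicate variation is an antagonist. When both treatments reach the detection limit, repeat with shorter exposure or greater dilution before ruling out an interaction.
5. Compare the reconstructed mixture with the product. Any remaining difference suggests further interactions or a different active concentration.

Where only product data exist, assign the result to the formulation, noting that a product containing benzoate probably underestimates CPC. The benzoate evidence rests on limited in vitro work with one virus strain, so it supplies no correction factor and cannot explain every weak product. The comparison in step 2 shows whether it applies to a given system. These extra treatments are unnecessary when only the product's performance matters, and they do not establish duration of action in the mouth.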